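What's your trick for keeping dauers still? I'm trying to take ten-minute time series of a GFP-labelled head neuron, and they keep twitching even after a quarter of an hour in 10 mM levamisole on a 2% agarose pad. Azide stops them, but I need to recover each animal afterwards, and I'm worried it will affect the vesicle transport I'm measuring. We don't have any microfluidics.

I'd immobilise them mechanically, with polystyrene nanobeads on a stiff pad. Dauers have a sealed mouth and a resistant cuticle, so levamisole gets in poorly. You're right to avoid azide, which depletes the ATP that transport needs.

Make 10% agarose pads in M9, add about 0.5 µl of 0.1 µm polystyrene beads at the usual 2.5% suspension, pick in a few dauers, and lower the coverslip without sliding it. Keep the liquid minimal, because excess lets these thin animals wriggle. Use fresh pads and seal the edges with a little Vaseline to prevent drying. To recover an animal, lift the coverslip straight up, add M9, and pipette it onto a seeded plate. Glass or a tip rinsed in dilute Triton stops it sticking.

If the head still twitches, reduce the liquid further, then add your levamisole to both pad and beads. Blue light itself provokes movement, so use the lowest excitation you can and find the cell in transmitted light. Small residual shifts can be corrected with rigid registration in Fiji before making kymographs.

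The fallback is about 25 to 30% Pluronic F-127, which is liquid when cold, gels at room temperature, and releases the worm on cooling. Whichever you use, compare vesicle speeds in the first and last two minutes, since a decline suggests compression, hypoxia or photodamage.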